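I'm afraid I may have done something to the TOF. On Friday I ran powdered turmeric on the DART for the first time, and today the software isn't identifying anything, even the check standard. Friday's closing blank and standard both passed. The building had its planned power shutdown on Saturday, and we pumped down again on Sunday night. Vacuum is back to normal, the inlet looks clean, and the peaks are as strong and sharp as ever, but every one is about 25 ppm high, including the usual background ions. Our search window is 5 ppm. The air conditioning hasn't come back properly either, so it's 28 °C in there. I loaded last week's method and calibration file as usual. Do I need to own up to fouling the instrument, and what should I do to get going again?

No, you have nothing to own up to. Friday's checks passed and the peaks are still strong and sharp. A uniform 25 ppm shift is calibration drift from the shutdown and warm room, so last week's file no longer fits.

Run your usual calibrant, save a new calibration, and make sure the method uses it. Then confirm that the check standard is within 5 ppm, without widening the window.

Expect more drift as the electronics settle and the room cools, so include a reference in each acquisition or lock on a known background ion, and check the standard hourly. Chase the air conditioning, and recalibrate once the temperature has been steady for a few hours. Today's files can probably be rescued by recalibrating against the background ions.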